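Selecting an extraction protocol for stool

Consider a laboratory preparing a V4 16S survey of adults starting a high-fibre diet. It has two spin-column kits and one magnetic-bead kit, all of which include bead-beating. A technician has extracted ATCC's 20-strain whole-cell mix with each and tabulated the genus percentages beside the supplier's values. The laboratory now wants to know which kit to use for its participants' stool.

A whole-cell mock's read profile depends on the product as well as the kit. In this mix, *Bacillus* can reach about five times its nominal 6% even with protocols that perform well elsewhere, so the closest match may be accidental.

Run duplicate extractions of this mock and another manufacturer's with all three kits. Compare genus shares with cell fractions weighted by 16S copy number and rescaled to 100%. Should one mock show the same severe distortion throughout while the other is recovered, report it and rank on the other. Evidence across lots is sparse, so try a second lot.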